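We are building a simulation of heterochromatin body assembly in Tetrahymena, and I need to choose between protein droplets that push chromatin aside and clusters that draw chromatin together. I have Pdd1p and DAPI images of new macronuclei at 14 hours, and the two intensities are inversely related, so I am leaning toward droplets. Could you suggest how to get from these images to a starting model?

Hold off on modeling exclusion. Although DAPI-dim, these bodies label heavily with anti-DNA antibody and probably accumulate DNA. First co-stain for Pdd1p and double-stranded DNA with antibodies, including a DNase control. Within Pdd1p outlines, measure the DNA antibody's signal relative to nucleoplasm after background subtraction. A ratio above one, supported by FISH placing eliminated repeats inside, favors a model that gathers chromatin. Swapping dyes cannot settle this, as whatever hampers DAPI remains unidentified. Let the result set the direction of enrichment, but keep its magnitude adjustable, since antibody brightness is not calibrated concentration.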